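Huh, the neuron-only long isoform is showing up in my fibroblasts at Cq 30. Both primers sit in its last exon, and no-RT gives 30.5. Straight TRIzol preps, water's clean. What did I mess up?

You're almost certainly amplifying genomic DNA. TRIzol carries some over, primers within one exon can't distinguish it from cDNA, and a no-RT only half a cycle behind gives no convincing evidence of expression.

1. Treat the RNA with DNase I, typically for 30 minutes at 37°C, then remove the enzyme before reverse transcription. In future preps, stay well clear of the interphase.
2. If possible, redesign across a splice junction unique to the long isoform. If it differs only by an extended 3′ UTR, you'll have to rely on DNase.
3. Rerun with no-RT wells and brain or neuronal RNA as a positive control.

I'd expect both fibroblast signals to disappear. If the RT signal persists at least five cycles ahead of no-RT, sequence the product, since trace expression is possible.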